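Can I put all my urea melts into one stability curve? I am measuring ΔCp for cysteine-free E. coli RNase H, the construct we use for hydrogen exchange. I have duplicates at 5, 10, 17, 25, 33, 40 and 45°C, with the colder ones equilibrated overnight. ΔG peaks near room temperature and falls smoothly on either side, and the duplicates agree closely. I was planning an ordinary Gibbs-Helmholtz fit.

Yes, use all seven temperatures. Trimming is called for when apparent ΔG departs systematically from the curve in the cold. That happens in wild-type RNase H, where a plateau below 15°C pulls the fitted ΔCp too low. However, that effect requires a particular cysteine, and your construct has none. Your values also keep dropping on the cold side, just as they should.

Convert your temperatures to kelvin and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Let all three parameters vary: ΔCp, the temperature of highest stability Ts, and the unfolding enthalpy ΔHs at Ts. For error bars, bootstrap the replicates within each temperature and refit. Look over the residuals as you would after any regression.

Your 5 and 10°C measurements are among the most valuable you have, since they define the cold arm of the curve. Discarding them would cost precision for no benefit. Just label the result as belonging to the cysteine-free construct in your buffer, which is the value your exchange work needs.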